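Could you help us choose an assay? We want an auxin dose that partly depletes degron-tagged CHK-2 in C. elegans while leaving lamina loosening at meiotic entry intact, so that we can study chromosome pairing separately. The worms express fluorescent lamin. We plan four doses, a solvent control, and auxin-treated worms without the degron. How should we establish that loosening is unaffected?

Most people would ask about auxin's own effects, but your worms without the degron cover those. I would think harder about declaring a process intact while deliberately reducing what drives it. If your assay is satisfied by a small share of normal activity, it will stay flat across a wide range of real impairment. Hearing researchers meet this in old mice, whose ears can emit almost youthful sounds despite heavy loss of outer hair cells, possibly because those remaining can sustain the signal.

Your equivalent of that reassuring sound would be detergent extraction, the obvious choice. Leftover CHK-2 might phosphorylate lamin enough for it to wash away, leading you to accept too high a dose and then assume that pairing defects had nothing to do with the lamina.

That needs checking for a degron, but partial mutants can extract normally despite largely losing the meiotic fall in rim-to-interior lamin ratio. Measure this ratio in unextracted gonads at every dose, alongside extraction. Use single equatorial confocal planes, exposed so that the interior exceeds background, and subtract background from both intensities. Divide the mean ratio at meiotic entry by the mitotic mean, treating gonads as replicates. Reject doses that move this value toward 1 relative to controls, and report "no detectable effect" only where both assays look normal.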